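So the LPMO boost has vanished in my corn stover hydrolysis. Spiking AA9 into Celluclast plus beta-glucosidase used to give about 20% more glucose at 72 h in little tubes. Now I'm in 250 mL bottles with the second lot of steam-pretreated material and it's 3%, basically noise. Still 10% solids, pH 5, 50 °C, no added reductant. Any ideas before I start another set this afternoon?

My first bet is oxygen supply. Bottles often have less headspace per gram and mix poorly at 10% solids, which starves the lignin-driven peroxide production that AA9 relies on. A close second is that the new stover lot has less reducing power, especially if it was washed more or pretreated more mildly.

This afternoon, run the new lot in both the original tubes and the bottles, with and without AA9, in duplicate. Put only 25 to 50 mL in each bottle, make sure the slurry actually moves, and air them daily. Add a tube pair with 1 mM fresh ascorbate, and one with the old lot if any remains. Recheck pH after a few hours, since a new lot can carry more acid.

If the new lot gives the boost in tubes, the vessel was the problem, so keep the fill low or roll the bottles. If it needs ascorbate, supplement it or add back some pretreatment liquor. If only the old lot responds, suspect inhibitors or an easily digested new lot, and try washing or less Celluclast, respectively. If nothing responds, check the AA9 on PASC with ascorbate.

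Sample at 24 and 48 hours too, and calculate glucan conversion. If the control is already near its ceiling, AA9 has little left to add.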